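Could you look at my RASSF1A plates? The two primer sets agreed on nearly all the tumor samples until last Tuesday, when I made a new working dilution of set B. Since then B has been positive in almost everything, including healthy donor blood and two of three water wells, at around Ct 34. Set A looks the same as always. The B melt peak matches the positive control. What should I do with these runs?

Your new set B dilution is almost certainly contaminated, probably with B amplicon or positive control DNA. The matching melt argues against primer dimer, and Ct 34 in two of three water wells fits a few stray copies per reaction.

Treat all B results since Tuesday as invalid and repeat them, without subtracting background or moving the cutoff. Keep the earlier runs, and the set A results wherever their controls passed.

1. Set aside the dilution and discard the water or TE used to make it. Clean the bench and pipettes with fresh 10% bleach, followed by water.
2. Make a new dilution from stock with unopened diluent and filter tips, away from PCR products.
3. Run eight water wells each with the suspect and new dilutions, plus donor DNA and a positive control loaded last. Three blanks can easily miss contamination this sparse.
4. If only the suspect dilution gives positive blanks, discard it and rerun your samples. If both do, reorder the primers and use fresh master mix. If it persists, set up in another room with different pipettes.
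5. If the blanks clear but donor DNA stays positive, check the primer concentration (usually 200 to 400 nM), since excess primer encourages mispriming on unmethylated DNA.

Freeze the clean dilution in single-use aliquots, and keep finished plates sealed.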